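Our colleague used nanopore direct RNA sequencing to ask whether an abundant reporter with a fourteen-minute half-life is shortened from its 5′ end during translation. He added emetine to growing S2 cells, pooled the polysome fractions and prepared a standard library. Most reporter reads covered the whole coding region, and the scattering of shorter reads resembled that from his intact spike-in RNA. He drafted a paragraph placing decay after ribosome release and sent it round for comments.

The conclusion is premature. His cells were making new reporter until harvest, so intact molecules would take up most reads wherever decay occurred. Rare intermediates could easily be lost among ordinary incomplete reads, and another flow cell would sample the same mixture.

He should enrich the intermediates before lysis by treating with actinomycin D at 5 µg/mL for fourteen minutes, then adding emetine to 100 µg/mL for a final ten minutes with both drugs present. Waiting one half-life gives up about half the intact reporter, while molecules already being degraded become a larger share of what is left. He can then look for an excess of reads whose 5′ ends fall inside the coding region, relative to the spike-in and to emetine alone.

The benefit has not been established for sequencing, so he should include a shorter shutoff and check that the polysome trace is unchanged. Standard libraries also miss RNAs lacking a poly(A) tail, which makes a Northern with separate 5′ and 3′ probes an important check before he rewrites the paragraph.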